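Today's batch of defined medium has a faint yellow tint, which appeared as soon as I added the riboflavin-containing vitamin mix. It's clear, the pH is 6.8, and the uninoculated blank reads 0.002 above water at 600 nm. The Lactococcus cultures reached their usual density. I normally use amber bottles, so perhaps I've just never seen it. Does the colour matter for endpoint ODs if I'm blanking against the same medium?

No, the colour doesn't matter for your endpoint ODs. Riboflavin is yellow because it absorbs blue light, with a peak near 445 nm, and it absorbs essentially nothing at 600 nm. Your reading of 0.002 above water is negligible, and blanking against the same medium removes it anyway.

A faint tint on adding the vitamin mix is normal, and amber bottles would easily have hidden it. With clear medium, a pH of 6.8 and the usual growth, you can carry on using this batch.

If it is in a clear bottle, wrap it in foil or store it in the dark, since light degrades riboflavin and drives reactions that damage other medium components.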